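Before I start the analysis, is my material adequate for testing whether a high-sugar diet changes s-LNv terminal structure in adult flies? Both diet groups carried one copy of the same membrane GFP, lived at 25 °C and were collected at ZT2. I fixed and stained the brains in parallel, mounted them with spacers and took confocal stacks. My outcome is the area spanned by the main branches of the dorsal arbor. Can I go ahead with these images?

Code the files so that you are blind to diet, and outline every arbor by the same rule. Your existing images are suitable.

Fixation becomes a problem when the outcome involves the numerous thin filopodia on s-LNv boutons. Those are lost even in well-preserved tissue and need to be counted in freshly dissected, unfixed brains. You are measuring the territory of the main branches, for which fixed material works well. It also let you collect many flies within one circadian window.

Make a projection of each stack in a consistent orientation. Starting at the first dorsal branch point, mark the main branches and measure the smallest convex polygon enclosing them. Exclude torn or incompletely imaged arbors before decoding. If you have both hemispheres, average them so that each brain contributes one value, then report the difference between diets with a confidence interval.

Membrane reporters and temperature may influence remodelling, but you have already matched both. Proceed with the analysis and describe the outcome as arbor spread.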